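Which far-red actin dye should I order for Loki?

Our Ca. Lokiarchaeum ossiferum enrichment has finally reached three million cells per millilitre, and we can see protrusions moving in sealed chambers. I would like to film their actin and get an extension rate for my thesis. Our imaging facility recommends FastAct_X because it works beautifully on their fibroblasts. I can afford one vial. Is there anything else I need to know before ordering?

Closely related actin dyes stain Lokiarchaeum very differently, so success in fibroblasts is a poor guide. FastAct_X barely labels it, and the same goes for SiR-actin. Spend your money on the original SPY650-FastAct, without the X, which shows both cell bodies and moving protrusions. Add it straight to the culture at 1:1,000, keep everything anoxic, and wait at least three hours. Expect labelled protrusions to grow at about half their normal speed. Use fluorescence to show where actin is, and take your thesis rate from phase contrast movies of an unstained aliquot.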